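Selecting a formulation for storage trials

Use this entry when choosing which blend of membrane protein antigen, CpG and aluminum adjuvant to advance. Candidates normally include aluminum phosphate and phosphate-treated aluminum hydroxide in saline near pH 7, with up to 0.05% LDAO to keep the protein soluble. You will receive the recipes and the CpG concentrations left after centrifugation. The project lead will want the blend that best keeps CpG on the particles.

1. Establish CpG recovery without aluminum before ranking anything. Process CpG with no LDAO, the antigen carryover level and the full level, then divide each supernatant concentration by the detergent-free value. At 0.05%, LDAO can apparently precipitate CpG even in clear, neutral saline. Findings are mixed across labs, which makes this local check necessary.
2. Set aside conditions with incomplete recovery. Their matched controls also lose CpG, so binding estimates could be too high or too low.
3. For the rest, calculate bound fraction as 1 − (supernatant concentration/control concentration), since the control is now trustworthy.
4. Measure each adjuvant's zeta potential without CpG. Negative particles should bind little, so suspect detergent first when they show partial uptake.
5. Rework failing blends by lowering LDAO as far as antigen solubility allows. Alternatively, load CpG onto aluminum hydroxide in about 2 mM phosphate before adding antigen, because adsorbed CpG appears to be protected.
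6. Recheck recovery in the finished blend and during storage, as losses can occur at trace LDAO levels when antigen is present.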